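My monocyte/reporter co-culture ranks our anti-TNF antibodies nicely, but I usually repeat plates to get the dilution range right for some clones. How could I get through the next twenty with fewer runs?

I'd run every clone once on a wider curve, using ten fourfold dilutions from 100 nM down to about 0.4 pM, in duplicate. That should catch both plateaus for nearly all of them. Three clones and your reference fit on a 96-well plate, leaving two columns for unstimulated, stimulated and isotype controls, so twenty clones take seven plates. If you avoid edge wells, use eight fivefold steps and ten plates.

Keep the TNF level consistent too, because the IC50s of potent antibodies rise with the amount they have to neutralize. Use one frozen monocyte lot and one stimulus batch, adjusted to give about 70 to 80% of the reporter's maximum, and express each IC50 relative to the reference on its plate.

If monocytes are limiting, first test 0.01, 0.1, 1 and 10 nM against recombinant TNF on reporters alone. All twenty fit on one plate in single wells, and you can roughly center each co-culture curve on the result. Existing neutralization data may let you skip even that. Allow about tenfold more room at the top for any Fc-silenced clones, since freshly secreted cytokine can be harder to intercept without anchoring to monocyte CD64. That may not hold for TNF, so check whether your past repeats track with Fc type.

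Before repeating a curve that just misses a plateau, try fixing that plateau to the plate controls, provided the clone doesn't look like a partial blocker. Save the finer dilutions and extra donors for your best four or five.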